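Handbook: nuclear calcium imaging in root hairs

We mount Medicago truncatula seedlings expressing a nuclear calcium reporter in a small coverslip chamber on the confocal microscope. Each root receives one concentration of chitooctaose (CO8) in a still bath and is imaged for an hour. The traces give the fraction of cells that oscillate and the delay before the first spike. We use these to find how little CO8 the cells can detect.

1. Soak roots for 30 minutes in 1 mM acetazolamide to inhibit their chitinases. These enzymes can remove about half the CO8 in 10 minutes, and fragments shorter than four residues trigger no oscillations. Rinsing is unreliable because roots can keep secreting enzyme.
2. Deliver CO8 in medium that also contains 1 mM acetazolamide. This matters most, because CO8 needs protection while you image. Expect spiking to begin sooner and at lower doses.
3. Repeat every dose without inhibitor, matching pH and solvent (aim for 0.1% DMSO). This shows the natural response, which alone would understate what the cells can detect.
4. Image roots given inhibitor without CO8. They should not oscillate, but the drug also inhibits carbonic anhydrases, so watch for side effects.
5. Follow CO8 in timed bath samples by MALDI-TOF mass spectrometry, because loss depends on chamber volume and root size.
6. Plot the responding fraction against dose and report the half-maximal dose for both series. Label the inhibited value as apparent, because some breakdown continues.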